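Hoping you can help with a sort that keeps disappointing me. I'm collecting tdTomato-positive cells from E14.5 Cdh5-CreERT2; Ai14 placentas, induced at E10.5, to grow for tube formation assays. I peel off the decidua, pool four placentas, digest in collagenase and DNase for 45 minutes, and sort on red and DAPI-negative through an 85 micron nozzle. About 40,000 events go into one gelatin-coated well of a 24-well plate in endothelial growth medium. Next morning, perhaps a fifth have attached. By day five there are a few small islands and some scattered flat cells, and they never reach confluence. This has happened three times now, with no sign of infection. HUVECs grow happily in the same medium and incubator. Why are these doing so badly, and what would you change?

Most likely, too few healthy cells are attaching to sustain a culture. A fifth of 40,000 is only about 4,000 per cm², and freshly sorted fetal endothelium is much fussier than HUVECs. I'd tackle these in order:

- Raise the density. Count viable cells after sorting, since events overestimate them, and plate 30,000 to 40,000 per well of a 96-well plate.
- Reduce handling damage. Try a 25 to 30 minute digest and a 100 micron nozzle at about 20 psi, collecting into medium with 20% serum.
- Sort on more than red. An E10.5 pulse also labels blood cells from hemogenic endothelium, plus sinusoidal trophoblast giant cells and syncytiotrophoblast layer I, which stay when you peel off the decidua. Some red events may therefore be macrophages, trophoblast or syncytial fragments. Add a CD31-positive, CD45-negative, Ter119-negative gate, and check what fraction passes.
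- Give them more support. Coat with 10 µg/ml fibronectin, and supplement to 20% serum and 50 ng/ml VEGF-A.

Next time, split one digest between the sorter and CD31 magnetic beads, plating equal numbers on fibronectin. If only the bead fraction attaches well overnight, blame the sort. If both struggle, suspect the digest, and if both attach but stall, work on the medium. Stain the islands and flat cells for ERG and cytokeratin to confirm their identity, since trophoblast can also express VE-cadherin.

Expect limited expansion even then, so pool more placentas and assay by passage two. Angiogenesis slides need only 5,000 to 10,000 cells per well. If numbers remain limiting, try labyrinth explants in fibrin and measure red sprouts that stain for CD31.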